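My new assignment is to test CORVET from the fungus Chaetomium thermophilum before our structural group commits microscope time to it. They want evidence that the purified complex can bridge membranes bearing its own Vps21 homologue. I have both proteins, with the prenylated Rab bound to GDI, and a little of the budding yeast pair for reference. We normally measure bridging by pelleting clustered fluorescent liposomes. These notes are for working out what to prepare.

Most people would start with ordinary vacuole-mimic liposomes, as used for HOPS. That could leave me with two uninterpretable negatives. Even yeast CORVET needs around 10 mol% PI3P for efficient tethering, five to ten times what those liposomes provide. Nor would a minimal membrane help, since the yeast complex fails on dilinoleoyl PC/PE despite high PI3P.

The evidence is slim even for yeast, and I cannot assume that it transfers to Chaetomium. Still, my reference has to work, so its needs set my starting point.

First, I'll build the complete mixture, with PC giving way to PI3P. That means 10 mol% long-chain PI3P and 37.6% dilinoleoyl PC, then 18% each of dilinoleoyl PE and soy PI, 8% ergosterol, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, and 1% each of diacylglycerol and fluorescent PE. Our palmitoyl-oleoyl stocks are not a usable substitute.

Next, I'll extrude to 100 nm and load each Rab onto its own portion at one per 1,000 lipids. Loading takes 30 minutes at 30 °C with 1 mM GTP and 20 mM EDTA, after which 25 mM magnesium chloride goes in.

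Each complex, at 100 nM, then gets 10 minutes at 27 °C with its matching liposomes at 0.17 mM lipid. I'll sample before and after a 5-minute spin at 2,500 × g and calculate one minus the fraction of fluorescence left in the supernatant. Both species need buffer-only and Rab-free controls.

If the yeast pair is weak, I'll recheck the PI3P and background lipids first. If only Chaetomium is weak, I still can't call it inactive, because it may prefer other lipids or a warmer incubation. I'd then titrate PI3P through 2, 5, 10 and 15 mol%, holding the sum of PC and PI3P at 47.6, before advising against the microscope booking.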